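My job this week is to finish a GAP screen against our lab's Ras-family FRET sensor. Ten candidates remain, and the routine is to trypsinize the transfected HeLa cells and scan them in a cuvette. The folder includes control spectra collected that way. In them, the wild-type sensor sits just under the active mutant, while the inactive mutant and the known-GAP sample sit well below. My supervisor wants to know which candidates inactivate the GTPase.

The usual approach is to scan trypsinized cells, and its weakness is that the harvest can switch a sensor off before any GAP effect is measured. That happens with overexpressed TC10 in HEK293T cells, where GAPs have to be measured in attached cultures. The warning sign would be a wild-type ratio down beside the inactive mutant.

Our controls went through trypsin, though, and the wild-type sensor is still up beside the active mutant. That puts (R − R_inactive)/(R_active − R_inactive) near one in the very preparation I will be using, and the known GAP shows that a decrease is detectable. I have no reason to change the routine.

I will harvest as usual, excite near 433 nm, subtract a sensor-free blank, and take R as emission at 527 nm divided by emission at 475 nm. Each run will carry the same controls and an unrelated GAP. Candidates that consistently fall below sensor alone over at least three independent transfections will go to my supervisor as hits, with a note that their action could be indirect.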